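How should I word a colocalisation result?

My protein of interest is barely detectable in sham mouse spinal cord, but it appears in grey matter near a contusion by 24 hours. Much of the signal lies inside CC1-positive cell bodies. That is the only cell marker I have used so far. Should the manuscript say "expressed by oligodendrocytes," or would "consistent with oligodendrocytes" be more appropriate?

Either phrase could send readers after the wrong cell type. Grey matter neurons close to a contusion can themselves stain with CC1 by 24 hours, making a neuronal protein appear newly induced in oligodendrocytes. Normal sham staining offers no protection, because the extra labelling follows injury.

For now, write: "The protein was detected in grey matter cells whose identity is unresolved and which may be neurons." Reserve claims based on CC1 alone for white matter, where it remains usable.

To say more, separate the two compartments and match distances from the epicenter. Add NeuN to your stain and compare its overlap with CC1 between injured and sham mice. Check for large neuronal cell bodies with pale nuclei too, as damage can reduce NeuN. The deciding test is to require nuclear SOX10 alongside CC1, then recalculate expression per animal in those cells and in neurons. Name oligodendrocytes only if their increase remains.

Support for this warning is limited and descriptive, and your oligodendrocytes may really respond. These stains let you find out.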